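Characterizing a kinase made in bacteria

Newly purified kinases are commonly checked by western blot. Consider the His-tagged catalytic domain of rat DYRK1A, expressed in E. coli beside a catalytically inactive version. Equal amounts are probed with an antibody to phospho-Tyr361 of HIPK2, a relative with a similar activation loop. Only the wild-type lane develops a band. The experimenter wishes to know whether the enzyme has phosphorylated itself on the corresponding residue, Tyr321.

This result supports tyrosine autophosphorylation without locating it, because inactivation removes phosphate from every autophosphorylation site. Indeed, despite the similar loops, this antibody also binds bacterially expressed DYRK1A-Y321F. How much wild-type signal arises elsewhere is unknown.

To assign the residue, include Y321F and probe with both the candidate antibody and a general phosphotyrosine antibody. Persistent candidate signal rules out site specificity. Loss of signal supports it only if the mutant still autophosphorylates other tyrosines. When no antibody passes, use tandem mass spectrometry. Cite the established mapping of Tyr321 separately from the blot.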